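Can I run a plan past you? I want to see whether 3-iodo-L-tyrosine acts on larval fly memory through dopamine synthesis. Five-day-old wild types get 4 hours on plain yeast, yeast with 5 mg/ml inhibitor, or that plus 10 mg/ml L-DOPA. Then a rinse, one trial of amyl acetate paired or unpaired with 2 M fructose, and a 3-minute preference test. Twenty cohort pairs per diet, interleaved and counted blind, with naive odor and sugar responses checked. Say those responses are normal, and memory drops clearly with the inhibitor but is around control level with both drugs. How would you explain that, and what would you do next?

I'd start from where the two drugs sit in the pathway. 3-Iodo-L-tyrosine inhibits tyrosine hydroxylase, which makes L-DOPA, so feeding L-DOPA bypasses the block and lets dopa decarboxylase make dopamine again. Since dopamine neurons carry the sugar reward signal to the larval mushroom body, a deficit followed by rescue is what I'd predict. Normal naive odor and sugar responses make a sensory or motor explanation unlikely.

Could L-DOPA simply boost memory independently and hide an unrelated deficit? It would have to raise scores by about as much as the inhibitor lowers them. That is possible, but it needs both an off-target action of the inhibitor and a matching boost, whereas restoring the missing product explains both observations at once. I consider it the less likely reading, though an L-DOPA-only group would test it.

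I also wonder whether adding L-DOPA makes larvae eat less yeast, and so less inhibitor. Intake would have to fall substantially over the four hours to erase a clear deficit. Nothing here suggests that, and dyed yeast would check it easily.

So I'd conclude that the inhibitor most likely impairs odor-sugar memory by reducing dopamine synthesis, and that L-DOPA restores the supply. Next I'd run all four diets, including L-DOPA alone, expecting little gain in normal larvae and a large gain in inhibited ones. I'd also measure dopamine in dissected brains, expecting a fall and recovery. Because the drugs act through both training and testing, I'd then use timed silencing of the reward dopamine neurons to separate acquisition from retrieval.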